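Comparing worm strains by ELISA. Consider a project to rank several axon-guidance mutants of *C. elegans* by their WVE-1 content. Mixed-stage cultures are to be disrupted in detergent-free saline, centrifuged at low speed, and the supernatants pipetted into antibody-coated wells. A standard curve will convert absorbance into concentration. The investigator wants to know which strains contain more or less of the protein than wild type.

A supernatant contains only the share of a protein that failed to sediment, and for WVE-1 that share varies with genotype. In detergent-free homogenates, ten minutes at 1,000 rpm is enough to pellet more than half of it from an *unc-40* null, over twice the wild-type proportion. A strain with normal content can thus appear to have about half as much. No standard curve corrects this, because the protein is gone before the plate is filled.

The essential measurement is therefore the uncleared homogenate. Withdraw a well-mixed portion from every strain before centrifugation. Spin the rest in the usual way, collect the supernatant, and resuspend the pellet to an identical volume.

Next, solubilize all three samples in the same way, without clearing them again, and dilute them until the assay tolerates the extraction buffer. Prepare the standards in that same final buffer. Assay equal volumes for WVE-1 and for a soluble control protein. The pellet value, P, and the supernatant value, S, should together match the input.

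For each strain, calculate the pelleted share as p = P/(P + S). Mutant-to-control ratios from the same material are related by:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control)

The supernatant gives the correct ratio when the shares are equal or negligible. Unequal shares do not rule out a real loss, however: *ced-10(n1993)* animals have both increased pelleting and a lower total.

Exact shares may vary between preparations. Should a fresh one disagree, or the soluble control shift along with WVE-1, uneven breakage is the suspect, and it is worth first trying matched stages and more thorough disruption.

Finally, express each input value per unit of total homogenate protein and rank the strains on that figure. Reserve supernatant-only assays for strains whose pelleted share has been measured as equal to wild type's at the same centrifuge settings.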